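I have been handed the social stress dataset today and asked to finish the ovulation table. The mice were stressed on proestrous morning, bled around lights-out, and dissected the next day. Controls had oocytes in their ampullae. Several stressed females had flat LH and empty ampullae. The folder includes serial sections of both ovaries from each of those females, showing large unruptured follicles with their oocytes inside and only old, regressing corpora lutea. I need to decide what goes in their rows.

The standard call is to read flat LH plus empty ampullae as no ovulation, and its weakness is that it assumes normal timing. A stressed mouse can apparently ovulate early, leaving her oocytes further down the oviduct by morning. With only those two observations, I would want both tubes opened from end to end and the position of any oocytes recorded.

Here, though, I can see what happened in the ovaries. Ovulation during this cycle, even some hours early, would have left ruptured follicles or fresh corpora lutea. The sections cover both ovaries and show neither, and the large follicles still hold their oocytes. There is no released batch for the ampullary check to have missed, so the standard reading is right and I have no reason to request another dissection.

I will enter these females as not having ovulated by collection and compare that proportion with the controls. In a separate column, I will put that no surge was detected during sampling. I will keep the time limit in the wording, since those follicles might have ruptured later.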